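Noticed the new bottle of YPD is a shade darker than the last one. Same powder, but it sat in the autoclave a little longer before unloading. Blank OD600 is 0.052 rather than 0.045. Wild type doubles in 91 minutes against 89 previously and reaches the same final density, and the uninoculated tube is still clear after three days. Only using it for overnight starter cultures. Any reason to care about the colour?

No, that bottle is fine for overnight starters. The extra time in the heat let a little more glucose react with amino compounds in the peptone and yeast extract, which is ordinary Maillard browning. That also accounts for the slightly higher blank.

Your checks cover what matters. A doubling time of 91 minutes against 89 is within normal run-to-run variation, the final density is unchanged, and the clear tube gives no sign of contamination. Just blank with the same bottle when you measure OD, and carry on using it.

If you want paler, more consistent batches for growth measurements later, unload promptly or autoclave the yeast extract and peptone in 900 mL, then add 100 mL of sterile 20% glucose.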